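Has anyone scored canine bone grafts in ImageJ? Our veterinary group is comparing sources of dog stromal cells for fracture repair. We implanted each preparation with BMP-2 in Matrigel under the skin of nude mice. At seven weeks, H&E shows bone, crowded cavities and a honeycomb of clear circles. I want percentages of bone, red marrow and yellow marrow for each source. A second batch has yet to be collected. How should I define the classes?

Define your fat class by perilipin and lipid staining, and leave the honeycomb unclassified until you have both. A brightness threshold cannot separate an adipocyte emptied by solvents from a pale pocket of Matrigel. The gel can outlast a seven-week experiment, so some or all of your yellow marrow could be carrier.

When you collect batch two, divide the material among paraffin, cryosections and fresh cell suspensions. Oil Red O needs the cryosections, whereas perilipin also works on your existing blocks. Take canine fat through the same procedures to show that the stains work and the antibody recognizes dog protein, and include mouse fat too.

Score a circle as fat if perilipin outlines it and lipid staining supports the call. Give doubly negative circles their own class, "non-adipocytic, probably matrix." Evidence for this mimic is narrow and rests on exclusion, and ossicles can contain real fat, so your own stains must settle it.

Next, make sure the red marrow is more than an inflammatory reaction. With a native marrow slide beside you, search for megakaryocytes, blood-filled sinusoids, and red cell, granulocyte and lymphoid precursors. Endomucin and CXCL12 help identify vessels and supporting stroma. Run the fresh suspensions for mouse lineage-negative, Sca-1-positive, c-Kit-positive cells, adding CD34 and CD16/32 for myeloid and erythroid progenitors. These cells are scarce, so acquire generously. If you can add earlier harvests, check that inflammation fades while progenitors remain.

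Finally, pair a validated dog-specific marker with osteopontin, and with collagen II in any one- to two-week samples, when cartilage is likeliest. Use mouse-specific CD45 for host blood cells. Origin matters here because BMP-2 can induce host bone as well.

Divide each verified class by total graft area. Name the cellular class "marrow-like," since only long-term reconstitution would demonstrate a working stem cell niche.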